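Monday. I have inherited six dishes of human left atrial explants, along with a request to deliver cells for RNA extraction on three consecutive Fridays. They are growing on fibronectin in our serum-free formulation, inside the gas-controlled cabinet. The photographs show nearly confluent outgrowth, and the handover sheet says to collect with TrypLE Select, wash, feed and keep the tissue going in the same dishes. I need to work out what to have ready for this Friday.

I need extra fibronectin. A few minutes of TrypLE probably strips the coating, and our medium has no serum to replace it. Washing won't repair that, so the later deliveries could collapse even while the tissue keeps releasing cells. After each collection and rinse, I'll cover the plastic and explants with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, then switch to medium. The evidence is thin and our setup may differ, so I'll watch whether new cells spread or clump. I won't rely on leftover matrix to hold them.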